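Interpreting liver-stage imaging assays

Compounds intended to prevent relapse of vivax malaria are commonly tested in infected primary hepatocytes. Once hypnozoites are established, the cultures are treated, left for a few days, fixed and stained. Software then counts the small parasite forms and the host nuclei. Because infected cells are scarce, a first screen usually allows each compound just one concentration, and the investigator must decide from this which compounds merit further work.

A hypnozoite leaves the count only when it is cleared, a process that seems to depend on a functioning host cell, although the mechanism is unproven. As the dose rises, counts therefore often fall and then climb again when toxicity begins. A compound active at 1 µM and toxic at 5 µM may appear inert at 10 µM. Consequently, read the nuclei first. Wherever roughly 20% or more are lost, repeat the test at tenfold and hundredfold dilutions, even if parasite numbers are unchanged. Credit only repeatable inhibition at doses that spare the host.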